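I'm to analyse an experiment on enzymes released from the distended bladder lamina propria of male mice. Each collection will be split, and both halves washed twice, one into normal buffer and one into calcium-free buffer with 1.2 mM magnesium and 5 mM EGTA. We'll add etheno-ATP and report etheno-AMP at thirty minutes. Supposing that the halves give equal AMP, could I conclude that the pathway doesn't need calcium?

Activity lost during spinning would be the usual objection, but both halves get the same washes.

What bothers me is judging several reactions by one downstream product when there are multiple enzymes present. The product records what arrives, whichever way it came. One route can close while another goes on delivering, and large changes upstream stay invisible. For us, AMP can come through ADP or, possibly, straight from ATP through ENPP enzymes. Equal AMP could therefore persuade me that ADP hydrolysis is intact when it has stopped.

That is a real possibility in this material. Although NTPDase1 accepts either ion, EGTA with magnesium can quicken the mixture's ATP hydrolysis and block its ADP hydrolysis, so that ADP builds up with AMP formation unchanged. The bypass is unproven and labs don't all agree on the pattern, so I need our own evidence.

I'll request separate reactions with 2 µM etheno-ATP and etheno-ADP in both buffers, sampled over an hour, and express every species as a percentage of total etheno-purines. If AMP appears from ATP but not from ADP, I'll test for the bypass with an ENPP inhibitor.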